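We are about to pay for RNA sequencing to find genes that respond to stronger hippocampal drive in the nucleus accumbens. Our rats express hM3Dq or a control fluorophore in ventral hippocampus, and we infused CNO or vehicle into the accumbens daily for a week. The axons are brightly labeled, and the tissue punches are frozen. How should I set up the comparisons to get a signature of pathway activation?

First establish whether you increased that drive. On terminals, hM3Dq can weaken transmission, so your signature could reflect partial inhibition. Expect roughly a one-third loss at rat ventromedial prefrontal inputs in amygdala slices, although evidence is sparse and varies between labs.

Co-express channelrhodopsin and hM3Dq in additional rats, and record light-evoked excitatory currents in accumbens slices lacking hippocampal cell bodies. Compare five baseline minutes with the last five in 10 μM CNO, using a two-sided test and channelrhodopsin-only controls. Then fit the receptor-by-drug interaction for each gene, calling it activation only if currents grew.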